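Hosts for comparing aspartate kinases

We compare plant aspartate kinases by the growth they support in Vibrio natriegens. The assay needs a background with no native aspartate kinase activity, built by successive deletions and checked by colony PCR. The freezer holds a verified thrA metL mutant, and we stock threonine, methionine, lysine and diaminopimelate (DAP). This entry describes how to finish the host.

1. List the remaining kinases. This species has at least four in total, and whichever goes last takes DAP synthesis with it.
2. Before that deletion, install a curable helper constitutively expressing a working kinase. This step matters most. Although amino acids rescue the thrA metL mutant, supplied DAP apparently cannot replace synthesis for wall building. Poor uptake is suspected.
3. Use a helper compatible with the editing plasmid and free of its guide target and homology arms, so that it escapes editing.
4. Make the final deletion on salt-supplemented medium, selecting for both plasmids.
5. Edit an empty-vector control on all four supplements. The evidence for this precaution is limited to one background, and getting mutants only with the helper would indicate that feeding fails in ours.
6. Verify by PCR from outside the arms and by sequencing, because the helper masks nutritional requirements.
7. Cure the editor, then introduce each plant kinase before curing the helper, so that cells always have a DAP source. A helper that cannot be cured may mean the plant enzyme is insufficient.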